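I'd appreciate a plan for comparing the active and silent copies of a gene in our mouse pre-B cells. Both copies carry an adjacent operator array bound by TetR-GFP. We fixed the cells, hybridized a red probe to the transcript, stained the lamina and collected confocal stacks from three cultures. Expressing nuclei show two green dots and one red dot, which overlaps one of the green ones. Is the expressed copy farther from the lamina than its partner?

Most people would start by calling the copy with the red dot active and comparing the two distances, and that is right here. An RNA spot misleads when transcripts collect away from their gene and nothing shows where the DNA lies. That situation calls for DNA FISH after RNA detection. Your green dots already mark both loci, and the RNA sits on one of them, so go ahead with the stacks you have.

1. Enter the correct voxel dimensions and align the colour channels using your microscope's bead calibration. An offset between the green and lamina channels would distort the distances.
2. Select intact nuclei that lie wholly within the stack and show two distinct green dots. Fix these criteria before looking at positions, and record how many nuclei you exclude.
3. Segment the lamina as a three-dimensional surface, using the same settings for all cultures.
4. Find the centre of each green dot. Label the one overlapping the red signal as transcribing and the other as not detectably transcribing. Leave nuclei without red signal out of the paired comparison.
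5. Measure from each green centre to the closest point on the lamina, using d = √(Δx² + Δy² + Δz²) in micrometres. Using green for both copies keeps the measurements comparable.
6. Subtract the silent copy's distance from the active copy's distance in each nucleus. A positive value means that the active copy lies deeper inside. If nuclear sizes vary much, also divide by nuclear radius.
7. Plot these paired differences for each culture, and report their mean and its uncertainty with cultures as the independent replicates.

Consistently positive differences would support the conclusion that the copy being transcribed at fixation lies farther from the lamina in these cells.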